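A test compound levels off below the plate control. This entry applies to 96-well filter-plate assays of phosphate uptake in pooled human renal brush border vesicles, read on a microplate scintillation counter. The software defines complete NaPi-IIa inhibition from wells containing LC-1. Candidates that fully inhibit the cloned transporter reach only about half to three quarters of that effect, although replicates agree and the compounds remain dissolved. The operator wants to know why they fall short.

The counts in each well are the sum of several transporters working at once. LC-1 shuts down NaPi-IIa, NaPi-IIb and NaPi-IIc, whereas a selective candidate removes only the first. Since IIb/c accounts for around 20–40% of sodium-dependent uptake in human vesicles, even a perfect NaPi-IIa inhibitor will miss the control value.

To correct the scale, change the plate layout.

1. Add wells containing the selective reference BAY-767, keeping the vehicle and LC-1 wells. Give all three matching KCl wells and 1% DMSO.
2. Titrate both references toward a plateau, going no higher than their 100 µM solubility limit. Stop uptake while it is linear.
3. Subtract the KCl counts to get V for vehicle, S for BAY-767 and P for LC-1.
4. Set V − S as complete NaPi-IIa inhibition. A candidate with corrected counts X then scores 100 × (V − X)/(V − S).
5. Track S − P as NaPi-IIb/c and P as non-SLC34 transport.

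Scores well above 100% suggest that the candidate has additional targets or that BAY-767 block is incomplete.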